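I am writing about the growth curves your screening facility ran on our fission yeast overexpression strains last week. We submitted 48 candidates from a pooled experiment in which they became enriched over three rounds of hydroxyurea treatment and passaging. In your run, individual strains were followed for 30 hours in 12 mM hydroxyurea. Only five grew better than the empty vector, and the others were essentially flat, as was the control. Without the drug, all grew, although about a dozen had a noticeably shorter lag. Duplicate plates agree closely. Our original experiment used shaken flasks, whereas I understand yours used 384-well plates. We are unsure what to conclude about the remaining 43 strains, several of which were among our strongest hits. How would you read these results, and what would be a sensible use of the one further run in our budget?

I would treat the five as promising and the other 43 as unresolved. Our run measured growth in continuous hydroxyurea, whereas your selection also rewarded surviving arrest and restarting quickly. With the control flat, modest resistance would be invisible too. The dozen with shorter lags may have been enriched by passaging alone. Poorer aeration in wells is a less likely explanation, since everything grew without drug.

I would spend the last run mainly on recovery. Treat all 48 strains and several independent empty vector cultures in shaken tubes or deep wells, using your original medium, dose and exposure time. Wash twice, dilute equally into drug-free medium and follow them for 48 hours beside mock-treated cultures. Start from density-matched exponential cultures and, if you use an nmt promoter, induce for about 20 hours without thiamine first. Two plates will hold triplicates, plus continuous 4 and 8 mM treatments to catch modest resistance.

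Compare how long treatment delays each strain in reaching a fixed OD, set high enough that cell elongation alone cannot reach it. A smaller delay than the vector's indicates better survival or recovery, while an equal head start with and without drug suggests a general growth advantage.

Spot dilutions of the washed cells on agar too, to separate survival from faster restart. For strong hits that remain negative, try flask competitions against the vector, since small advantages compound over three rounds.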